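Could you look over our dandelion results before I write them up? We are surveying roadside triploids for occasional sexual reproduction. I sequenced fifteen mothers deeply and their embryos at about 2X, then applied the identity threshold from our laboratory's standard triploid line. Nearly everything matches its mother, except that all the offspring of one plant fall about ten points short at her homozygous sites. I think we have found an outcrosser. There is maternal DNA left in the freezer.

Thaw that DNA first. Some genotypes match themselves poorly in shallow sequencing, so another triploid's threshold can make their clones look fathered.

Make one to three independent libraries per mother, process them like the embryos at 2X, and compare each with her deep genotype. If this plant's replicates score normally, keep your threshold. If they also fall ten points short, her offspring's deficit is no evidence of outcrossing, and she needs separate fifth-percentile cutoffs. Those will be rough, so check her seeds by flow cytometry. Until then, leave her family unclassified.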